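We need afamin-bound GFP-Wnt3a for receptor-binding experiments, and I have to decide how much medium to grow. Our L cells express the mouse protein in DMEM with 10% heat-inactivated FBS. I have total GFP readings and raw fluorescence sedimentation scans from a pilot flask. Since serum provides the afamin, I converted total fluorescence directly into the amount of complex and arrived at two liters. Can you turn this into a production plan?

Change the serum before choosing a volume. Inactivation at 56 °C weakens its ability to form the Wnt3a–afamin complex, probably by damaging afamin, so your pilot is likely to contain mainly high-molecular-weight Wnt3a. Total fluorescence counts all of that as product. Even with unheated serum, expect only about a third of the signal in the complex and about half in large assemblies.

1. Repeat the pilot with unheated serum, the same lot heated, and heated serum plus purified afamin. Prepare these before culture, and include nonexpressing cells for background. The loss from heating must be measured for your own lot.
2. Run each medium, unconcentrated and free of detergent, at 42,000 rpm and 20 °C. Use a low-fluorescence formulation.
3. Fit c(s) and calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the measured viscosity and density, v̄ is partial specific volume, and w means water at 20 °C.
4. Integrate the complex near 7.0 S separately from the probable trimer near 9.6 S and everything larger. Exclude the albumin-associated 4.2 S background. Confirm that afamin depletion shrinks the 7 S peak and supplementation rescues it after heating.
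5. Multiply the background-corrected Wnt concentration by the 7 S fraction of Wnt area to estimate the complex concentration, assuming similar brightness per Wnt. Peak height would exaggerate a sharp peak's contribution.
6. Choose the unheated or supplemented condition, and calculate volume = amount needed/(complex concentration × purification recovery). Measure recovery at small scale and rerun the product, since concentration can change assembly.

Keep the original medium for signaling work if it passes a reporter assay. Its large assemblies appear to be active and dissociable by Wnt-binding proteins, which also means that good reporter activity cannot certify your afamin complex.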